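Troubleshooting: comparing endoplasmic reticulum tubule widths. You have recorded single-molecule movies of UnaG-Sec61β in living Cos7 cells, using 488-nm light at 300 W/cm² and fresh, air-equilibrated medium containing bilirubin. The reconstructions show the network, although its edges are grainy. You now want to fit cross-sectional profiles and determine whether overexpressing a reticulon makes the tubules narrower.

Record again with oxygen scavenged before fitting any widths. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin to phenol-red-free, high-glucose DMEM containing 75 mM HEPES (pH 8) and 2% w/v glucose. In air, photo-oxidation darkens UnaG about five times faster, so photon-poor localizations broaden your profiles. Blinking persists with the scavenger, and each event yields more photons. The mixture also protects against light damage, with survival beyond three hours after up to 15 minutes at this intensity. That evidence covers only Cos7, so check that your tubules keep moving.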